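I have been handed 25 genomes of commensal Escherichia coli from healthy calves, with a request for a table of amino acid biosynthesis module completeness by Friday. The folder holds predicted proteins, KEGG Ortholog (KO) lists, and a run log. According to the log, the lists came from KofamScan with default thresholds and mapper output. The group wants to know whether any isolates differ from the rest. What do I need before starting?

Some KOfam profiles are built from too few sequences to have a bit score threshold. That causes trouble when an annotator accepts every match to them, as MicrobeAnnotator v2.05 does, because spurious KOs then fill module steps unless they are removed or rescored.

My lists came from KofamScan, however, which makes no assignments from those profiles by default. Every call in this folder has already passed a numeric threshold, so there is nothing of that kind to strip out. I will calculate completeness from the lists as supplied and send the table.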